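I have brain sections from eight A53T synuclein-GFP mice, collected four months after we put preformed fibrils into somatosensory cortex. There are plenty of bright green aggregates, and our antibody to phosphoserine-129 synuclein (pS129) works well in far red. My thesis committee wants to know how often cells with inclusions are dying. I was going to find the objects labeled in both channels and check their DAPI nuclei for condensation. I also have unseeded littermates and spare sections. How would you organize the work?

That quick count would probably understate death. A few inclusions lack pS129, and they often lie in pyknotic cells. If their share is q, overall pyknosis is qa + (1 − q)b, where a and b are the rates among negatives and positives. Purely illustrative values of q = 4%, a = 75% and b = 2% give about 5%, while you would report 2%. The association is only qualitative, so measure your own values.

Hide the far-red channel while choosing fields and marking intense, compact or flame-shaped GFP. Set size and brightness cutoffs on your unseeded littermates. Match each inclusion to its nucleus in three dimensions, then score pyknosis and pS129 separately. Check the negatives with anti-GFP, ubiquitin and TUNEL staining.

Rotate NeuN, GFAP and Iba1 across neighboring sections, retaining unlabeled cells. By four months, astrocytes may hold most inclusions, and they can persist for months while affected neurons last roughly a week. Give each mouse's pyknotic fraction among all GFP-defined hosts, then break it down by cell type and pS129 status.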